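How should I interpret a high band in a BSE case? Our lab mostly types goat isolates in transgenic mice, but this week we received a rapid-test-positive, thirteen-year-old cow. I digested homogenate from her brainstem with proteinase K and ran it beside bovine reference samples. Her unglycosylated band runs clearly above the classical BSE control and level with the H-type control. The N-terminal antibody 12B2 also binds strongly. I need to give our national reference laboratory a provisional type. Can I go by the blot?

Best answer: Most people would first compare the band with the controls on the same gel, and that is the right move here.

The reason to hesitate in your usual work is that the blots come from rodent recipients. After passage, even goat BSE can show a scrapie-like 21K band in some animals, and uniformity in one line does not predict another with the same PrP. You then need individual blots and the efficiency pattern across hosts, with BSE doing worse in ovine VRQ mice than in both ARQ and bovine PrP mice.

This sample, however, is the cow's own brainstem, compared with references from the same species. There has been no passage through a recipient, so ordinary molecular typing applies.

1. Confirm that digestion was complete. The negative bovine control should have no remaining PrP signal, since undigested protein can mimic a high band and bind N-terminal antibodies.
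2. Run a fresh digest beside the classical, H-type and L-type references. Adjust loading to give similar, unsaturated signals, because overloaded lanes blur small shifts.
3. Probe with a core antibody and compare the unglycosylated bands. H-type runs above classical BSE, whereas L-type runs slightly below it.
4. Probe a parallel membrane with 12B2. H-type retains this epitope after digestion, while the classical and L-type forms largely lose it.
5. Compare the glycoforms with the references. Classical BSE is strongly dominated by the diglycosylated band, and L-type has a noticeably smaller diglycosylated share. If your protocol includes a C-terminal antibody such as SAF84, look for the additional small fragment characteristic of H-type.
6. If the repeat agrees, report provisional H-type BSE, and forward the tissue and images through your normal confirmation route.

The high band and strong 12B2 binding already point the same way, and the cow's age fits. You do not need a mouse panel to make this provisional call.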